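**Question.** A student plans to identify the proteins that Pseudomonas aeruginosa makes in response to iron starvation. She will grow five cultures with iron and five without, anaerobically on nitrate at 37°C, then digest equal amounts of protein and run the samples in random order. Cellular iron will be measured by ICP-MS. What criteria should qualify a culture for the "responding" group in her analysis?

**Model answer.** Instrument drift is the familiar concern, but random ordering keeps it from systematically favouring either group. More serious is that the treatment takes away a resource needed for responding, so that being deprived and reacting to deprivation can come apart. Here nitrate respiration probably demands so much iron that the most depleted cells cannot react. Selecting them could lead her to label the proteins of arrest as the starvation response.

Low cellular iron and poor growth are therefore inadequate criteria. Omission can produce both while hardly inducing PrrF or pvdS. By contrast, the Fe(II)-binding protein calprotectin, added to replete medium, can strongly induce these transcripts in growing cells without a clear fall in total iron.

Because laboratories report mixed results, she should first test omission against 10 µM calprotectin in medium with 5 µM Fe(II) and 1 mM calcium, monitoring znuA and mntH2 for effects of other metals. She should require rising viable counts, plus PrrF, feoB and phuR raised above a replete buffer control.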